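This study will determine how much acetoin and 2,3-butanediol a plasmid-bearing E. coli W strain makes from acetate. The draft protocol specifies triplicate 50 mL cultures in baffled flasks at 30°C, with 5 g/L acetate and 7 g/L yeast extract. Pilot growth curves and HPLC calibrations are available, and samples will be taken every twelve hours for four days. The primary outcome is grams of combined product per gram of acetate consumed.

The draft medium contains more yeast extract than acetate, enough to explain almost all the product. An acetate-free control would measure that background without improving conversion, so the primary analysis will use reformulated cultures.

These will contain well-buffered mineral medium, trace metals, vitamins, 5 g/L acetate and 0.88 g/L aspartate supplied once. The present host and a derivative lacking ldhA and adhE, which may produce more even under aeration, will be washed and inoculated at OD600 0.5. Every condition will have an acetate-free partner.

The outcome will be calculated as (summed diols with acetate − summed diols without) / acetate consumed. Subtraction remains necessary because aspartate also contributes product. A net value near 0.05 g/g is a reasonable expectation.

Aspartate will also be tested at 0, 0.44 and 1.76 g/L, and the lowest dose that maintains net production will be adopted. We will check that doubling the dose increases background without changing net production, and that diols keep accumulating after aspartate is exhausted. Without isotope tracing, attribution to acetate will remain indirect.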